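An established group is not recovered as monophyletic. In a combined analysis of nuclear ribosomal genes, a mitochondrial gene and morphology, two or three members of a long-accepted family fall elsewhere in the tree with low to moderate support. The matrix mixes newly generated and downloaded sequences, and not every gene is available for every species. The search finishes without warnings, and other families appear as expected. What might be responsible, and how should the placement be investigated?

The likeliest explanation is that those species are poorly anchored by patchy gene coverage, followed by a bad downloaded sequence, then alignment or long-branch artefacts. The family may really be non-monophyletic, but weak support doesn't establish that.

Start by listing which genes each stray has and running a tree for each gene and for morphology alone, which usually separates the causes in an afternoon. If the strays share few genes with their supposed relatives, or wander among bootstrap trees, suspect coverage. Rerun using only the shared genes, and fill the gaps if material exists. RogueNaRok will identify unstable taxa, and pruning them from the bootstrap trees shows whether the rest of the family is well supported.

If just one gene pulls a species away, BLAST that sequence and check its voucher and source paper. Near identity to an unrelated taxon suggests contamination or misidentification. Search the two halves separately to catch chimaeras, and translate the mitochondrial gene, if it codes for protein, to look for pseudogene stops and frameshifts. Replace or drop anything doubtful, paying particular attention to species assembled from several specimens.

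If the sequences are sound, inspect the alignment for reversed or misplaced fragments, realign with MAFFT, and rerun without ambiguous ribosomal regions. In parsimony, make sure unsequenced ends count as missing rather than as a fifth state. Where the strays join long branches or taxa with similar base composition, try partitioned likelihood, exclude mitochondrial third positions, and remove their new neighbours to see whether they return.

Finally, constrain the family to be monophyletic and compare that with the best tree, using an AU test or the extra steps under parsimony. If monophyly isn't rejected, retain the family and report the placement as unresolved. If it is, and independent partitions agree, re-examine the diagnostic characters for convergence or plesiomorphy, and include the type genus before proposing changes.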